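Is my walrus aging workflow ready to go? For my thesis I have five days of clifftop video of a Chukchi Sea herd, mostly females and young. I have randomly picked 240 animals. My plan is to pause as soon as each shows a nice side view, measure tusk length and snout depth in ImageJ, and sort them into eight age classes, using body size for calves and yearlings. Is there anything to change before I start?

Best answer: Don't stop at the first nice view. You can rarely spot a modest tilt until you watch the head move, and tilt makes the tusk look shorter. For example, a true depth ratio of 1.10 reads as about 1.00 with the tusk tipped 25 degrees. The cutoff is 1.05, so your 6–9-year-old becomes a 4–5-year-old.

Scrub roughly 40 seconds backward and forward for every animal, and take both measurements where the tusk is most nearly perpendicular to the camera's sightline. Expect perhaps one in three fine classes to differ from your first pick, generally toward older ages, but only around one in twenty if you use 0–2, 3–5 and 6+.

Those are loose guides with little data behind them. Score a subset both ways and, for each starting class, report the fraction changed and the mean signed shift with a bootstrap interval. Merge classes that prove unstable.

Also, give unmeasurable animals a broad class by eye where you can, because discarding them disproportionately loses the youngest.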